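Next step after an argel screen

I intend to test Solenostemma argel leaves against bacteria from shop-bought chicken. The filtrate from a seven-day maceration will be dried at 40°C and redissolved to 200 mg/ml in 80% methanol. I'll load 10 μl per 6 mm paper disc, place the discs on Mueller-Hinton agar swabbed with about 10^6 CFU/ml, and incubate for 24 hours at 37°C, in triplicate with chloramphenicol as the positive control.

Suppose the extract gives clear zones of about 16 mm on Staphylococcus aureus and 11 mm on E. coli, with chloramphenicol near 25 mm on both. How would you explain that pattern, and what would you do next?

Each disc receives 2 mg of extract and about 8 μl of methanol, so the solvent deserves consideration. Methanol is a weak antibacterial that needs concentrations of several percent or more to inhibit growth, and this small volume quickly evaporates or dilutes into the agar. It might affect growth at the edge of a wet disc, but is very unlikely to produce an 11 or 16 mm zone.

Zone size also depends on loading, diffusion and inoculum. Chloramphenicol discs usually hold only 30 μg, and this inoculum is roughly a hundredfold lighter than the standard suspension, which tends to enlarge zones. The diameters therefore cannot be converted into relative potency or clinical susceptibility, although the similar chloramphenicol zones make a gross difference between the two lawns unlikely.

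The likeliest explanation is that the extract contains diffusible antibacterial constituents that inhibit S. aureus more strongly. This is a common pattern, because the outer membrane and efflux pumps of E. coli limit the accumulation of many plant compounds. The next step is broth microdilution with a standardised inoculum, matched solvent controls and uninoculated extract blanks for colour and turbidity, followed by subculture to establish killing. Any repeat disc assay should use dried discs and a solvent-only disc. Useful inhibitory concentrations would then justify activity-guided fractionation.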